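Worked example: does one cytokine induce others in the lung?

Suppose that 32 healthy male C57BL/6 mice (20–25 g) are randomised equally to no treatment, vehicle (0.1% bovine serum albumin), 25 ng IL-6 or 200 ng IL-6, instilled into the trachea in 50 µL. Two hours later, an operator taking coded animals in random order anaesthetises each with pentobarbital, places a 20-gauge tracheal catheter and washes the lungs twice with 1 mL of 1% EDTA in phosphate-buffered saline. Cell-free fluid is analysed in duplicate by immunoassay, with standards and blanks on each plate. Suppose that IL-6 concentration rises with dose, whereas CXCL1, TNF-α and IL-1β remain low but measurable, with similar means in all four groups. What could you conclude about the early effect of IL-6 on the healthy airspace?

Lavage dilutes the thin film of airspace lining fluid into a much larger wash, so each concentration reflects both what was present and how well it was recovered. Could uneven washing distort the comparison? Recovery would have to differ systematically between groups. Here, similarly sized mice receive identical washes from one operator, coded and in random order, so variation in technique adds scatter without favouring any treatment. It is also small beside the severalfold rises expected from real induction.

The dose-related rise in IL-6 confirms that delivery and sampling worked, and is readily explained by recovery of the instilled protein. The other three cytokines are measurable, so the assay's detection limit is not hiding a rise, and two hours is long enough for a typical inflammatory stimulus to raise CXCL1 and TNF-α. The match between untreated and vehicle groups shows that instillation itself provoked little response.

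You could conclude that 25 or 200 ng of IL-6 alone does not appreciably raise CXCL1, TNF-α or IL-1β in the healthy mouse airspace at two hours.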